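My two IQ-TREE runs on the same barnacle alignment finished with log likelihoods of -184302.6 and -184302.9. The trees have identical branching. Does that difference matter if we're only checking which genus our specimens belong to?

No, that difference doesn't matter. With identical branching, a gap of 0.3 log likelihood units almost certainly reflects slightly different stopping points when optimising branch lengths and model parameters. Use the run scoring -184302.6 and carry on.

For the genus assignment, check that each specimen falls within a well-supported clade of reliably identified references, ideally vouchered and including the type species. If you haven't calculated support, add -B 1000 -alrt 1000 and look for ultrafast bootstrap values of at least 95 and SH-aLRT values of at least 80. A specimen that is only sister to a genus, or sits on a long branch, deserves a BLAST search and a look at its shell plates, since its true genus may be missing from your references.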